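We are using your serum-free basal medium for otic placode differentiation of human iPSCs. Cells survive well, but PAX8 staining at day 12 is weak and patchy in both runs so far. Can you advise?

The most likely cause is that early BMP signaling is not at the right level. Good survival suggests the basal medium is supporting the cells, but published doses often need adjusting because BMP4 potency varies between lots and suppliers, and lines can differ in their own BMP production. We suggest comparing 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL BMP4 during the first three to four days, keeping TGF-beta inhibition constant (typically 10 µM SB431542). Repeat this for each new lot.

If you grow aggregates, measure the outer epithelium by brightfield on day 3 in about ten per dose. Aim for roughly 36 µm, with more BMP4 making it thinner. This target applies to 3,500-cell aggregates in E6 with Matrigel and may not hold in every lab or medium, so keep several doses and confirm by otic marker staining.

The second possibility is weak FGF or Wnt signaling during otic induction. Common conditions in aggregate protocols are 50 ng/mL FGF2 with 200 nM LDN193189 from day 4, followed by 3 µM CHIR99021 from day 8. FGF2 loses activity quickly at 37°C, so add it from a fresh aliquot just before feeding. If your early markers look good, compare 1.5, 3 and 6 µM CHIR99021.

Uneven starting density is the third candidate, particularly for the patchiness. Begin with undifferentiated cultures at 70 to 80% confluence, seed a counted single-cell suspension with ROCK inhibitor, and try half and twice your usual density.

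The quickest way to separate these is to stain spare wells around day 6. Widespread TFAP2A and E-cadherin indicate good non-neural ectoderm, so the later FGF and Wnt steps need attention. Abundant SOX1 or N-cadherin suggests too little BMP, whereas CDX2 or flat, keratin-rich cells lacking SIX1 suggest too much. Staining that follows local cell density points to seeding.

Before starting over, check the PAX8 antibody on a positive control such as kidney or thyroid tissue, and measure PAX8 and PAX2 by qPCR. Strong transcript levels with faint staining would implicate fixation, permeabilization or the antibody. Keep some wells until day 14 to 16, as some lines run late.

If PAX8 remains weak, run a line known to make otic tissue alongside yours, and compare your protocol's original medium in parallel. Should only our medium underperform, please send us the lot number, supplement list and images so we can investigate.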